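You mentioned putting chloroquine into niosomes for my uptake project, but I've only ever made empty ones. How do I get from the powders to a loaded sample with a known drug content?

Make vesicles with acid inside, which traps chloroquine.

1. Dry 43 mg Span 60, 39 mg cholesterol and 21 mg Solutol HS-15 (prevents clumping in acid) from chloroform into a film.
2. Hydrate in 5 mL of 300 mM citrate, pH 4, at 60 °C, then sonicate or extrude warm.
3. Cool and desalt into HEPES-buffered saline, pH 7.8.
4. Add 5 mg chloroquine diphosphate (3.1 mg base), recheck the pH, and incubate for 30 to 60 minutes in the dark. Start at room temperature, since heat can drain the gradient. Chloroquine's optimum is uncertain, so if loading is poor, try pH 9 Tris outside and, separately, 40 °C.
5. Desalt again to remove free drug.
6. Dissolve an aliquot in acidified isopropanol until clear. Read near 343 nm against matching standards, blanking with dissolved empty vesicles.

Concentration multiplied by dilution factor and sample volume gives your drug content. Record whether it is salt or base.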